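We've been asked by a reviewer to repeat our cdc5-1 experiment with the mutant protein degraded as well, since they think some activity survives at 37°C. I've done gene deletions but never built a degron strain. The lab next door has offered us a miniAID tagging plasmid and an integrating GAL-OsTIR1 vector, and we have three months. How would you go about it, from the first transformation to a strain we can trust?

I'd integrate GAL-OsTIR1 first, then tag cdc5-1 at its C terminus, building a wild-type CDC5 version alongside. Allow about six weeks.

Linearise the vector within its targeting marker, transform both strains at 23°C, and confirm integration by PCR. Amplify miniAID with 45 to 60 bases of homology on either side of the stop codon, removing the stop and keeping the frame. Transform as for a deletion, recovering for four hours before drug selection, and stay on glucose to keep TIR1 off. Check both junctions, sequence the tag and mutation, and freeze two independent clones.

The main risk is that even a short tag kills an already weakened protein without auxin. If only wild type tags, use a heterozygous diploid and dissect. If the tagged mutant spores die, offer CDC5-miniAID as an independent test. You could also introduce a partial downstream bypass before tagging, such as CDC14-TAB6-1, which loosens Cdc14's nucleolar anchoring. It may not rescue tagged cdc5-1, so check by dissection, use it only if it won't mask your readout, and carry it in every control.

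Good clones should grow like their parent at 23°C and die on galactose plus auxin. For depletion, grow in raffinose, add 2% galactose for one to two hours, then 500 µM IAA. Blot for the tag at 0, 15, 30 and 60 minutes, and confirm the late mitotic arrest, which a bypass may weaken. Do this at 37°C, where degradation may be less efficient, adding auxin before the shift if necessary.

For the reviewer, include solvent-only and untagged cdc5-1 GAL-OsTIR1 controls in the same medium, with a depletion blot from the actual experiment.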